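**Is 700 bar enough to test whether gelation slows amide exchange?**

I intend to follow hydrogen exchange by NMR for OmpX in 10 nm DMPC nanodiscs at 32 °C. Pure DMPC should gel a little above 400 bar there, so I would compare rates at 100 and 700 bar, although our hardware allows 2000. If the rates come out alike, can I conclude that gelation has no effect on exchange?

You would be declaring that gelation has no effect without having gelled most of the lipid. With OmpX in these discs, the transition lies about 600 bar higher than it does without protein. The working estimate for 25–35 °C is P ≈ 60 × (T − 25) + 600 bar, or about 1020 bar at your 32 °C. Both of your conditions are therefore on the fluid side.

Before measuring any rates, run a pressure ladder on an aliquot of your loaded discs, in the exchange buffer at 32 °C, and do the same with empty discs. Acquire a 1D proton spectrum at each 100 bar step after letting the sample settle for 15 minutes. The acyl-chain signal should fall along a sigmoid, and the inflection is your midpoint. A featureless decline doesn't count. Wherever the two samples disagree, go by the one containing protein.

Then measure exchange well below and well above that drop. You can keep 100 bar as the fluid condition, but expect to replace 700 bar with something near 1500 bar.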